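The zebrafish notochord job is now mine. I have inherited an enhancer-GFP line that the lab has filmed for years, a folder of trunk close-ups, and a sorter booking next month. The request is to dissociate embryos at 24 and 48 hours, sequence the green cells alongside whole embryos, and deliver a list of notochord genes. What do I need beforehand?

Those close-ups show only where we looked, and the sorter will take green cells from everywhere. Fly btl is the warning: it images trachea well, yet also labels midline, lateral ectoderm, amnioserosa and endoderm, so subtracting one known extra tissue fails.

Our line may be cleaner, but I must check. I'll survey whole fish at high gain at both ages, then pilot several gates, running qPCR for every glowing tissue and one dark tissue. If outside markers are enriched as much as notochord markers, I'll validate another enhancer or a two-label combination.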